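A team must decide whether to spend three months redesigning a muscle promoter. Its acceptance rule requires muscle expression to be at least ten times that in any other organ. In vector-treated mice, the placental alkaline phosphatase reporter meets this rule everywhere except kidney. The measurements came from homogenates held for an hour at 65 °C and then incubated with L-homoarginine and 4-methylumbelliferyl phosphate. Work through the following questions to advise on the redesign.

The only failing organ is kidney, where native phosphatase activity can withstand both heat and inhibitor.

1. Does the failed ratio justify redesign? It does not yet, because its denominator is probably background.

2. What should the team obtain first? It needs identically assayed kidneys from several vehicle-treated mice, since this background's size is poorly documented, plus reporter staining or mRNA.

3. How should it then decide? If kidney exceeds vehicle with independent confirmation, it should apply the rule to vehicle-subtracted values. If both groups read similarly high without staining, it should exclude kidney, explain why, and judge the remaining organs.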